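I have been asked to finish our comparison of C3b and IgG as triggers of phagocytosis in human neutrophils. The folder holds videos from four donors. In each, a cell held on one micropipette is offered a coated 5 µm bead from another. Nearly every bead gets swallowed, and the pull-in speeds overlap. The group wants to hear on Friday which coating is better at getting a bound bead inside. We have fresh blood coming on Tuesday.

I am tempted to report a tie, but every bead was placed on its cell. C3b and IgG can look identical that way, although in suspension many bound C3b beads stay outside while most IgG beads go in. Firmer contact or handling may explain this, though neither is proven. The videos can describe mechanics. For the ranking I need free mixing.

I will attach an Atto647 oligonucleotide covalently to the beads, coat them at matched densities below the uptake plateau, and leave some unopsonized. On Tuesday I will shake ten beads per cell in serum-free medium for 15 minutes at 37°C, then chill and split each sample. One half gets buffer, and the other gets the complementary BlackBerry Quencher oligonucleotide at 1 µM to darken exposed beads. After ten minutes on ice, I will fix both for flow cytometry.

The internalized fraction is (Q/U − r)/(1 − r). Q and U are the background-subtracted means of all neutrophils with and without quencher, and r is the same ratio for free beads. I will compare coatings within donors. Percent positive would mislead me, because one internal bead keeps a cell fluorescent.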